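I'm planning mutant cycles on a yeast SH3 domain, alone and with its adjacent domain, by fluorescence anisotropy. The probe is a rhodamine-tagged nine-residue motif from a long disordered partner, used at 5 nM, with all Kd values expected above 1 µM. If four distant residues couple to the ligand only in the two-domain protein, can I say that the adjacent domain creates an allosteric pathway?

Best answer: People will ask about binding depleting the free protein, but your probe is far too dilute relative to Kd for that. I'd look instead at your use of a tagged excerpt to speak for a whole partner. Nonadditivity arises in the complex as a unit, so changing the excerpt can change which residues seem connected.

Your four residues might couple only when that rhodamine nonamer is bound, in which case you'd be giving the adjacent domain too much credit. Such couplings can disappear on lengthening a peptide, with little change in affinity. This is unexplained and rests on a single domain studied kinetically, so treat it as something to check in yours.

Before claiming a pathway, make a probe with several more native residues on each side. Repeat the full cycles for those four positions and two or three uncoupled ones, in both proteins, with the same ligand substitution. Matching wild-type Kd values won't suffice. If the gap between constructs remains beyond propagated error, you have support for the adjacent domain's influence with both probes. If you can't run this, put "with a rhodamine-labeled nine-residue peptide" in the conclusion and leave out the pathway.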